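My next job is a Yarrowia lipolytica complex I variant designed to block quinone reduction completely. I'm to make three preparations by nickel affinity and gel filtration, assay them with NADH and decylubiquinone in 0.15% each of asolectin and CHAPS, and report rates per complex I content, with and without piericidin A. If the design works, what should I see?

People usually fear that purified enzyme will be starved of lipid, but the asolectin provides it. I'm more concerned that I'm only watching something get used up. Every process that removes it enters the tally, and with the intended process gone, the others are all that's left. Dissolved carbon can disappear in a sludge test with little biodegradation, probably because fragments cling to sludge or glass.

Here NADH can disappear through NDH2, the alternative dehydrogenase, which is known to co-purify erratically despite both columns. So I can't count on zero. I may get three different rates, all untouched by piericidin, and mistake a successful block for an active, resistant enzyme.

I'll measure with 200 µM deamino-NADH, essentially unusable by NDH2, keeping NADH wells to diagnose carryover. A dead variant should then match wild type plus 1 µM piericidin, whether or not it is itself inhibited. That background can be around 0.5 µmol/min/mg, so I'll measure mine, leave rates at that level unnormalised, and list content separately.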